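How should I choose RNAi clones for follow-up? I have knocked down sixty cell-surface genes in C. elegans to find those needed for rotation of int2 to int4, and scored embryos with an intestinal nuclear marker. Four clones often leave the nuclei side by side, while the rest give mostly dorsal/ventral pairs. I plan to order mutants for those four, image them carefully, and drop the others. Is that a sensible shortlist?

That shortlist could omit your strongest genes. Unrotated cells can hold dorsal/ventral nuclei, and rechecking four hits cannot recover those misses.

Rescreen all sixty with contrasting intestinal and general membrane markers at 395–440 minutes, including wild-type and unc-6 controls. In cross-sections, compare each ring's two cell boundaries with the midlines, marked by the ventral neurons and the hypodermis between the dorsal muscles. Boundaries remaining there mean failure. Rotation requires both to shift the same way, producing dorsal and ventral cells. Follow the original right cell by time-lapse to catch reversals, then choose your mutants.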